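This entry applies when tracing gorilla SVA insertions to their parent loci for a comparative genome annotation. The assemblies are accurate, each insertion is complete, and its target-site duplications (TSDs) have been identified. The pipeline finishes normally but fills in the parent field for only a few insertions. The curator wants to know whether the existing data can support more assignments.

Check for length and unique-hit filters, which discard real transductions. Inherited flank can measure just 9 bp or so, often comprising only the parent's TSD.

Recover short 3′ extras, ignoring poly(A) and lone substitutions. Align each insertion to likely parents and require the extras to match from the parental TSD onward, directly behind the tail. Where longer extras hit several loci, reject probable transduced copies as origins: these have trailing poly(A) or share an SVA's TSD pair.

Error rates in gorilla are uncertain, so test short matches against unrelated SVA flanks.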